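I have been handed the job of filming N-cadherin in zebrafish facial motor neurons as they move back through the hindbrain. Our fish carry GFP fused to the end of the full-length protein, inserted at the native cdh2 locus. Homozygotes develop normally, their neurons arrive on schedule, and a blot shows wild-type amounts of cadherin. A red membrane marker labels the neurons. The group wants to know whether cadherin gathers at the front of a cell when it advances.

My first question is whether I can film this protein as it stands. Full-length cadherin causes trouble when it is overexpressed on top of the cell's own supply, because the extra copies add adhesion and catenin-binding tails and can stop migration. Removing adhesion alone leaves something resembling a dominant negative. With an added transgene, I would therefore delete extracellular repeats EC2 through EC4 and also replace the tail with the fluorescent protein.

But this tag sits in the native gene, and the protein is present in normal amounts. There are no surplus tails to compete for catenins. Homozygotes have only tagged N-cadherin, and their neurons arrive on time, so the fusion is doing its job. I will use the line as it is.

I will record both channels, using the red outline to distinguish surface clusters from Golgi and vesicles. Then I will split each neuron into front, middle and rear thirds, divide each third's GFP signal by the cell total, and compare resting with advancing phases.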